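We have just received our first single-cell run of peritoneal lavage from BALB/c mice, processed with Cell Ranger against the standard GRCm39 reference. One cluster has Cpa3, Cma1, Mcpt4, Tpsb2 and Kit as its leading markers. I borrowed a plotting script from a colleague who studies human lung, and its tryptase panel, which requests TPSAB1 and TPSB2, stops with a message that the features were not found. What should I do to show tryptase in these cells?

You only need the usual conversion from human to mouse symbols. Feature lookup is case-sensitive, so the script's TPSB2 does not match your Tpsb2.

A missing marker takes more work when the genome is imperfectly annotated and the gene cannot be found under any expected name. In horses, for example, tryptase counts can apparently sit under RET. There you would inspect the mast cell cluster for implausible top markers and establish what proteins they encode. You are using a well-curated mouse reference, and Tpsb2 is already in your marker list among ordinary mast cell genes, so there is no hidden identity to investigate.

1. List the relevant rows with `grep("^Tps", rownames(obj), value = TRUE)`.
2. Replace the script's human genes with their mouse orthologues. Use an orthologue table, since changing the case does not work for every gene.
3. Run `VlnPlot(obj, features = c("Tpsb2", "Cpa3", "Kit"))`, adding Tpsab1 if it is present.

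Then label the cluster as mast cells and report the genes under their existing mouse names.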